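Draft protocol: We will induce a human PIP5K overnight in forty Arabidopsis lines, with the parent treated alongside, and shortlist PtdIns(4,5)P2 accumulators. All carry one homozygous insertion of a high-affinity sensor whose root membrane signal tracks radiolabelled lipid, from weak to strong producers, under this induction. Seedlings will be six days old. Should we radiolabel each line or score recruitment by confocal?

Comments: The inducer might move the sensor by itself, but the treated parent would show that. Imaging also requires fluorescence to concentrate, and such tests can overlook real positives, as when the copper pump ATP7A disperses from the Golgi and seems absent in stained cells.

For that to mislead here, lipid would have to rise without recruiting the probe. This happens with PH(PLC)-CITRINE, which can stay cytosolic in roots despite massive kinase-driven accumulation, so that lines must be sorted by lipid measurement. Your sensor, however, already agrees with that measurement in the same tissue and treatment, weak producers included. Take the quicker confocal route.

1. Induce and mock-treat every line and the parent.
2. Image several roots of each with fixed settings.
3. Calculate one membrane/cytosol ratio per root.
4. Keep lines whose increase reproducibly exceeds the parent's.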